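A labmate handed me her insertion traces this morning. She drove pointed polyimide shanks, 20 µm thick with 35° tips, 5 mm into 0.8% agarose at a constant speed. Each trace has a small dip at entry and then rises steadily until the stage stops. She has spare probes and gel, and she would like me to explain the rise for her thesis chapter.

Force after puncture combines the load at the cracking tip with friction along the shank, and one rising trace cannot tell me their shares. Thin points like hers usually cut straight, holding force nearly level over the first millimeter or so. Blunter or thicker ones can make cones and pack gel ahead, raising the slope by tens of times. But she went deep, where friction might multiply force even with a straight crack. Sharp probes also give different results in different labs, so I should check ours directly.

I'll repeat her insertions on camera with 2 mg/mL DiI in ethanol marking the cracks, compare tip depth with stage travel, and keep recording during retraction. Then I'll lubricate the probes and film again, in case the crack changes.

A straight crack, substantial withdrawal force and a lower slope with lubricant would support friction. Cones and a lagging tip would support compression. I may find both. I'll report each trial's post-puncture slope divided by its pre-puncture slope, but exceeding 0.3 won't establish cones without pictures.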